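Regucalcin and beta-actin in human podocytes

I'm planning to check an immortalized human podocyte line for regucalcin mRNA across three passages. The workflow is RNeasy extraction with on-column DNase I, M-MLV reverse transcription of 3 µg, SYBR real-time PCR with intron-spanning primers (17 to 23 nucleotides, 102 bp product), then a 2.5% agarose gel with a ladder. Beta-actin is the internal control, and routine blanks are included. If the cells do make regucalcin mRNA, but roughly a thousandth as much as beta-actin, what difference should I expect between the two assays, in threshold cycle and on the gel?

I'll start with the arithmetic. A thousandfold difference takes about ten doublings to make up, or nearly eleven cycles if both assays run at 90% efficiency. If beta-actin crosses threshold at roughly cycle 15 to 18, depending on cDNA dilution, regucalcin should cross at roughly 25 to 28, comfortably within detection.

Could I mistake primer-dimer for such a small product? Two primers of 17 to 23 nucleotides would normally make a dimer of roughly 30 to 45 bp. It would need to be more than twice that long to pass for 102 bp, and a 2.5% gel with a ladder separates those sizes easily. Dimers could add SYBR signal, but they usually emerge later than I expect this target to, and the blanks and gel would expose a substantial contribution. I don't see them changing the answer.

I also wonder whether band brightness will preserve the abundance difference. The gel shows what has accumulated at the end of the run. Over a typical 40 cycles, beta-actin plateaus early, while regucalcin has another 12 to 15 cycles after threshold in which to catch up. That should erase most of the gap.

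So I'd expect regucalcin to cross threshold about 10 cycles after beta-actin at each passage, yet give a clear 102 bp band of broadly similar brightness, perhaps somewhat fainter if it is the shorter product. I'd read relative abundance from the threshold cycles and use the gel to confirm product size.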